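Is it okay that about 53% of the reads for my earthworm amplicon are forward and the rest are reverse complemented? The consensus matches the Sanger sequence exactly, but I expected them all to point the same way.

Yes, that is exactly what you should see. A PCR product is double stranded, and in Nanopore sequencing, adapters attach to both ends, so either strand can go through the pore. You expect roughly half the reads in each direction, and 53% is well within normal. With an exact match to Sanger, there is nothing to fix.

Having both directions actually helps, because the two strands tend to produce different basecalling errors, which makes the consensus more reliable. Most amplicon pipelines handle orientation automatically, as yours evidently has.

If you need everything pointing the same way for an alignment or a submission, this is all it takes:

1. Orient the reads against your consensus with vsearch and its orient command, or map them with minimap2 and view the alignment, which displays them all in the reference direction.
2. Check that the consensus runs from the forward primer to the reverse primer, and reverse complement it if not.
3. Trim off the tags and primers, since those bases come from your oligos rather than the worm.
4. If the marker is COI, translate it with the invertebrate mitochondrial code and check for an open reading frame before submitting.

Keep both sets of reads, and use the same settings for the rest of your samples.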